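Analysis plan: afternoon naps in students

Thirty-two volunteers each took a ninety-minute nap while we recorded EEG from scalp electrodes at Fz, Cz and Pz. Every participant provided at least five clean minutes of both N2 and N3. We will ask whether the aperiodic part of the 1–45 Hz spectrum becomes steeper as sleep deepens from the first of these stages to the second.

The primary outcome will be the exponent of an ordinary straight-line fit.

That measure can mislead when a spectrum bends inside the fitted band and the bend moves between stages. This happens in intracranial sleep recordings, where a lower knee steepens the line in N3 although the knee-model exponent hardly changes. Knee frequency is then the outcome to test. Our electrodes are on the scalp, however, and we compare only N2 and N3. Such spectra are generally better described without a knee, so the usual model applies.

We will compute Welch spectra with 15-second windows and fit log10 P(f) = b − χ·log10 f, modelling oscillatory peaks separately so that spindles do not tilt the line. Residuals will be viewed as routine quality control. We will average χ over the three electrodes, subtract each participant's N2 value from their N3 value, and report the mean difference with its 95% confidence interval and a paired t-test. A positive difference will be read as a steeper aperiodic spectrum in N3.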